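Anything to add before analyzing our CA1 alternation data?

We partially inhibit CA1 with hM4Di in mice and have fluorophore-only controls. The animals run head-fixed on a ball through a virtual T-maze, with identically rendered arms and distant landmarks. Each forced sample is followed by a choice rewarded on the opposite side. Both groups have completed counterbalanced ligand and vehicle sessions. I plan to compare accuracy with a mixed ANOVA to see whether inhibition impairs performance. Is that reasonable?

Go ahead with the mixed ANOVA, taking the virus-by-drug interaction as your main test. That asks whether the ligand changes accuracy more in the hM4Di mice than in controls.

Partial inhibition can go undetected on a physical maze, because animals may compensate by telling the arms apart through odor, texture, or small visual flaws. In that setting it is worth pretraining a condition in which the maze is rotated between sample and choice. Your mice, however, stay on the same ball whichever way they choose, and the arms are rendered identically. There are no arm-specific features for rotation to scramble, so it would add nothing here.

Make the usual checks that the groups have similar baseline accuracy and running speed, and that controls perform comfortably above chance. Report the interaction with its effect size and confidence interval. If it is not significant, use a Bayes factor to judge whether the data favor spared performance or are just inconclusive. Phrase the conclusion in terms of this task, since accuracy alone does not reveal which strategy the mice used.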